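Can a label be trusted after its surroundings change? The fluorescent protein mNeonGreen is monomeric in a test tube, yet forms spots in nematode neurons, probably by aggregating. A protein carrying it may therefore seem to occupy compartments that it never normally visits.

Dyes used to watch two peptides assemble into fibers can mislead too. Exchange the dyes and the apparent mixing can change, probably because each peptide is disturbed differently. In both cases, the label has interactions of its own that depend on context.

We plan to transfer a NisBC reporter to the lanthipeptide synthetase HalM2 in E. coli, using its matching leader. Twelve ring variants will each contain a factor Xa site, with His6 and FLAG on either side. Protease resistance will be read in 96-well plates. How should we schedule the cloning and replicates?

All twelve variants share an attachment whose suitability was established elsewhere. If FLAG hinders the new enzyme, every replicate will read low, and good rings will be discarded.

Tags are part of a synthetase's substrate. Even promiscuous ProcM, given its proper leader, can fail on a FLAG reporter that NisBC cyclizes. HA can rescue it, probably through lower charge. For HalM2 this is only a suspicion, so schedule a pilot first.

1. Build one variant with FLAG and with HA, keeping His6.
2. Express each with and without HalM2, and compare digested with mock-digested signal.
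3. If both stay at background, test a natural substrate before blaming the enzyme.
4. Clone and replicate the full panel once a tag supports cyclization. Repeat this pilot for every new synthetase.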